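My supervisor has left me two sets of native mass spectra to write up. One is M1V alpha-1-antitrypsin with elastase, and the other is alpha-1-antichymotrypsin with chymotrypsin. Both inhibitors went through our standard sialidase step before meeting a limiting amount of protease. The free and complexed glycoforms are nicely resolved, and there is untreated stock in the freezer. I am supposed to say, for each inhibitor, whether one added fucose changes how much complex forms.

These peaks record a competition for protease among molecules that had already lost their sialic acids. So I must count our cleanup step as a treatment. Seeing the extra 146 Da tells me that fucose survived, but it says nothing about whether its influence did.

For M1V, I expect matching forms to look alike. Core fucose is thought to act through the sialylated ends of the glycan, and its benefit goes when they do. That explanation is indirect, but either way, writing "fucose does not matter" would misdescribe the intact protein. Antichymotrypsin keeps a fucose effect after desialylation, so I cannot apply one rule to both.

I will thaw the stock and assay each inhibitor with and without sialidase, holding its protease dose fixed, in three independent runs. After checking that digestion is complete and variants are separated, I will divide complex by free intensity for each glycoform, then divide the monofucosylated value by its non-fucosylated partner's. I will pool a pair only if that quotient and its uncertainty fall within our tolerance of one. If the untreated peaks will not resolve, I will restrict my claims to desialylated protein.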